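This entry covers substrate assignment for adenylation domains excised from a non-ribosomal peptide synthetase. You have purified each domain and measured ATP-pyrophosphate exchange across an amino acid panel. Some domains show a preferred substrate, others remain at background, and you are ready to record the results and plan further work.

Recording background counts as "inactive" may condemn a working enzyme.

1. Rescreen silent domains against the whole panel by hydroxylamine trapping. Unlike exchange, it requires only forward adenylation.
2. Incubate 10 µM enzyme, 5 mM amino acid, 10 mM ATP, 15 mM MgCl₂ and 150 mM hydroxylamine in 75 mM Tris (pH 8, 30 °C, 16 hours) to accumulate hydroxamate.
3. Develop its colour with acidic ferric chloride, centrifuge and read at 540 nm against enzyme-free blanks.
4. Confirm carrier loading by intact mass using about two equivalents of amino acid and ATP, since excess can produce multiple attachments.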